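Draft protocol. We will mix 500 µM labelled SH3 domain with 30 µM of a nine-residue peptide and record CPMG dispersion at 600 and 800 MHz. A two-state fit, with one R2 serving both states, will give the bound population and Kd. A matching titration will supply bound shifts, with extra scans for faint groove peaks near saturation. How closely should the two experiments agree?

Comments. The draft imposes a property of a state it barely observes. If that property is wrong, the adjustable quantities move to make up for it. Population geneticists meet this when they force discrete generations onto a continuous culture: the model follows a strongly favoured variant's spread and gets its advantage right, yet overstates how often it arises.

Here the bound R2 is imposed, and the population, pB, can move. Even a short, weak peptide can switch between bound conformations and greatly raise R2, as those faint peaks suggest. The fit responds by lowering pB. Expect matching shift differences, |Δω|, but an inflated Kd. Tenfold is possible, though that figure rests on one domain. Amend the analysis as follows.

1. Check that the peaks are weaker than residual free-bound broadening explains.
2. Obtain Kd from fast-exchanging titration peaks or full lineshapes.
3. Fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total site and peptide concentrations and S = P + L + Kd.
4. Fit both fields with the Bloch-McConnell equations, floating free and bound R2 separately.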